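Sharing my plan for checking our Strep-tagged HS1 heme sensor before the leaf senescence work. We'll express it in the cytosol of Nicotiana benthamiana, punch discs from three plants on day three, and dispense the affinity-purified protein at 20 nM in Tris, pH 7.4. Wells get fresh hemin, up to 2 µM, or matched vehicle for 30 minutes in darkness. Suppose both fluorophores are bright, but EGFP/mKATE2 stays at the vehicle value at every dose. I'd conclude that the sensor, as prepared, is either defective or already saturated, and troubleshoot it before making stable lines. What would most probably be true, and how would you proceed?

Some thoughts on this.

HS1 reports heme when its cytochrome b562 domain binds it and quenches EGFP, with mKATE2 as the reference. A flat ratio could mean that heme never arrives, that the site is already full, or that the fluorescent protein cannot bind and quench.

Delivery seems the smallest risk. Hemin aggregates and sticks to plastic, but it is fresh and reaches a hundredfold excess over a sensor with nanomolar affinity. Thirty minutes should give some response, purification removes most competing proteins, and HS1 binds ferric heme, so omitting reductant should not abolish the signal.

Saturation is plausible, since a tight binder can collect heme in the cytosol or from broken plastids and retain it through purification. However, loaded HS1 should be dim in green relative to red, and any appreciable empty fraction should still respond. Strong EGFP at only 20 nM argues against that reading, although brightness without a reference depends on detector gain.

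That leaves fluorescent protein whose binding domain is not working. Both fluorescent barrels can survive damage that disables the cytochrome insert. In particular, empty b562 is less stable than the loaded form, and leaf extracts are rich in proteases. A nicked insert could leave EGFP assembled and bright, with everything still purifying together. Misfolding or oxidation of the methionine ligand could look similar. Damage during extraction would say little about performance in living cells.

I think the preparation most probably contains unquenched but unresponsive sensor, with moderate confidence in that reading and little in any particular mechanism. The proposed conclusion is reasonable, and I would troubleshoot before making stable lines. I would repeat the titration beside bacterially produced, verified heme-free HS1, whose empty and loaded ratios would distinguish a defect from saturation while confirming hemin delivery. I would also blot the purified protein beside leaf tissue extracted directly into denaturing buffer, to see whether any cleavage arose during preparation.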